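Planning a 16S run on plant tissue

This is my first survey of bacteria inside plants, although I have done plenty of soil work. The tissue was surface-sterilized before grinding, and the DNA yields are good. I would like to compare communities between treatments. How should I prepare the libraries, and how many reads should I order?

Best answer: Sequence a small pilot with the V5–V7 primers 799F/1193R before ordering the full run, cutting the bacterial band away from the longer mitochondrial one. Your extracts are mostly plant DNA, and general soil primers readily amplify its organelles. This pair discriminates against chloroplasts, but experience is mixed: host reads may nearly vanish or stay above 90%. You have to classify reads to find out, since chloroplast and bacterial products run together.

If few reads are host, keep that protocol. Otherwise, design blocking oligos against the small-subunit rRNA genes of whichever organelles turned up. They should match your plant exactly and bacteria poorly, melt above the primers, and end in a 3′ C3 spacer. Add them to the first PCR, starting at five to ten times the primer concentration. Blocking both organelles can give around twentyfold enrichment in galls, while a mitochondrial blocker may suffice where chloroplasts are already excluded.

Verify the gain and look for lost taxa in about three extracts run both ways, plus a blank. Then order at least D/f filtered reads per sample, where D is the bacterial depth at which rarefaction flattens and f is your lowest bacterial fraction.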